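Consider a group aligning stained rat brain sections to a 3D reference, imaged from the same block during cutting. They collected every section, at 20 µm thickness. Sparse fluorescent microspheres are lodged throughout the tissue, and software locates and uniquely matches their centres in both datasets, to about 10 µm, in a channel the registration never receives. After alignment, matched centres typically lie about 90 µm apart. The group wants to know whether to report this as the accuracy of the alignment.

Before you accept a landmark distance, ask where the landmarks came from. When a person identifies anatomy by eye, the distance contains her mistakes as well as the algorithm's. Hers can be the larger share, and marking twice won't expose a consistently wrong choice. In that case you would give both her and the algorithm a simulated stack with known transforms, and score them separately.

Here, though, nobody judges where a nucleus ends or which section looks right. The beads are physical fiducials, located far more finely than the distance being measured. And because the registration never sees them, it cannot have favoured those spots. So the ordinary target registration error answers the question, and there is no annotator to calibrate.

Let's go through the calculation. First, express every bead centre in micrometres, using pixel size within the section and section spacing for depth. Call its section position p and its reference position q.

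Second, pass p through the estimated mapping T, exactly as the registration produced it. Don't tune the settings against these beads, or they will stop being an independent test.

Third, calculate |T(p) − q| for each bead. Use all three dimensions, since a section can look well aligned while sitting at the wrong depth.

Fourth, report the distribution for each brain, with the median, an upper percentile and the bead count. State the localisation uncertainty alongside it.

Fifth, plot the distances at their positions in the brain, and inspect overlays wherever they are large. You are looking for folds, tears or a misplaced section. Note any regions without beads, because you have no direct measurement there.

The group can go ahead and report a typical registration error of about 90 µm against this reference.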